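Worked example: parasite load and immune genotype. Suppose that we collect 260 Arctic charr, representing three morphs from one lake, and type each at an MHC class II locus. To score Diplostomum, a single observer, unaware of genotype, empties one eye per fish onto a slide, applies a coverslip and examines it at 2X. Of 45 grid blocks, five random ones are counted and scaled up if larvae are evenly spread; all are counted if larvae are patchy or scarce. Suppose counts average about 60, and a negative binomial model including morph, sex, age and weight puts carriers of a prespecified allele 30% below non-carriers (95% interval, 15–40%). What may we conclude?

The obvious reading is that carriers of the allele have fewer eye flukes than comparable non-carriers. If a non-carrier of a given morph, sex, age and weight averages 70 larvae per eye, a matching carrier averages about 49. The allele was chosen in advance, the observer was blind, and the interval lies well clear of no difference. Having morph in the model also means the result is not simply one morph happening to have both more carriers and fewer flukes.

We might wonder whether one eye can stand for a fish, since larvae need not divide equally between the two. Consider a fish with 120 larvae, each equally likely to reach either eye. One eye will hold 60 on average, with a standard deviation of roughly 5.5, or 9%. That is small beside the severalfold differences in burden usual among wild fish. Even if the eyes differ more than chance predicts, we will sometimes pick the heavier and sometimes the lighter, and across 260 fish this adds scatter that the interval already includes. A consistent preference for one side would scale both groups' counts alike and leave their ratio unchanged.

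To manufacture the result, carriers would have to hold only about 35% of their larvae in whichever eye was examined while non-carriers held 50%. There is no plausible reason for an MHC allele to steer larvae to one side, and an observer unaware of genotype cannot select lighter eyes for carriers. One eye is an adequate measure for this comparison.

The obvious reading therefore holds. In this lake's charr, carrying the allele is associated with a Diplostomum load about 30% lower, plausibly 15–40% lower, after accounting for morph, sex, age and weight.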